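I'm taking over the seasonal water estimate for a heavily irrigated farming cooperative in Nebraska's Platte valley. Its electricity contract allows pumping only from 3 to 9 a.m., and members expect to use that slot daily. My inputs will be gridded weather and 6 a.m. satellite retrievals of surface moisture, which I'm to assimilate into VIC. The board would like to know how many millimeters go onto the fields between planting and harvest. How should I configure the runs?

The usual choice is a constant application rate, but that would stretch six hours of watering over twenty-four. For land like this, VIC is then drier at 6 a.m. than it would be with morning watering, and the retrieval closes the gap with water nobody pumped. I'd expect a total about one and a half times the truth, with weekly correlation still excellent.

Different labs have reached different answers, so I'll size the effect with three runs of my own. A gets a plausible total continuously, B gets that total from 3 to 9 a.m., and C gets 50 mm more than A, continuously. Using mean moisture at overpass times, S = (C − A)/50, and the error in millimeters is (B − A)/S, assuming a roughly linear response.

Either way, I'll use windows of about 24 days to limit bias from noise, and look for a model–satellite offset on nearby rainfed fields. Neither replaces correct timing, which typically brings the bias down to around 15% or less.

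If the error proves too small to matter to the board, the constant rate can stay. Otherwise, every particle waters from 3 to 9 a.m.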